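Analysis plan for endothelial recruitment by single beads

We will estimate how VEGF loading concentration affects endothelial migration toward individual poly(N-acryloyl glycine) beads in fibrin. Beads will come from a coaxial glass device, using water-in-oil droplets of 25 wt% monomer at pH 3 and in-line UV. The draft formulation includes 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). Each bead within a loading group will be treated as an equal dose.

Equal dosing requires amending the formulation, because 0.1 wt% powder produces a diameter coefficient of variation above 50%, and bead capacities would differ widely. We will use 0.001 wt%, with aqueous flow at 60 µL/h, oil at 2400–3600 µL/h and approximately 20 minutes of irradiation. These conditions give about 5% variation and over 90% conversion. Undercuring will be addressed by longer irradiation before any increase in initiator. We will calculate each batch's diameter standard deviation divided by its mean, and analyze migration only for debris-free batches near 5%.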